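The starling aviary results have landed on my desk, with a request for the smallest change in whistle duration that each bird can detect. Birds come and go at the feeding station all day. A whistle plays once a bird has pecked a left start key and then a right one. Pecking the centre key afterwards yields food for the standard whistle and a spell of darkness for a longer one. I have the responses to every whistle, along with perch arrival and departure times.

I must first establish what starts a trial. When arrival alone triggers the sound, fleeting visits with no intention of feeding get counted as withholding, which raises false alarms and lowers d′. These starlings have to peck two keys in order, so every whistle was requested. A quick departure afterwards may well be the bird's answer, and filtering on perch time would throw it away.

I will therefore use all trials, calculate d′ from withholding to the longer and standard whistles as usual, and read each bird's threshold at d′ = 1.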